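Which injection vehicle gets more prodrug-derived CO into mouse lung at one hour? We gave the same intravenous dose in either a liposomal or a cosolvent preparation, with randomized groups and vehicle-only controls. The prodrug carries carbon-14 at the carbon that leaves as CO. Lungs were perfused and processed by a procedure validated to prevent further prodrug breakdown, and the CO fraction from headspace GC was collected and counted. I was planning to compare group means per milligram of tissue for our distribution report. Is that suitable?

Your planned comparison is suitable.

Lung CO causes trouble when the assay measures the total amount. Animals make CO themselves, and differences in that pool between mice can bury the small contribution of an effective dose. Requiring a rise in the total can then eliminate a dose that works. You are counting carbon-14, however, and endogenous CO contributes essentially nothing to those counts. Your signal measures the very quantity that your report concerns, so analyze it in the ordinary way.

1. Subtract the counting background, using the vehicle-only lungs that went through the same procedure. Confirm that the treated samples exceed your quantification limit.

2. Convert counts per minute to disintegrations per minute using the counting efficiency, with quench correction if you use liquid scintillation.

3. Calculate labeled CO in pmol/mg as net disintegrations per minute divided by the product of specific activity in dpm/pmol, fractional recovery and tissue mass in mg. Recovery should account for the share of headspace sampled and for collection losses.

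4. Average any technical replicates so that each mouse supplies one value. Plot the individual values, and check your bench records for leaking vials or incomplete perfusion, since leftover blood can carry labeled CO.

5. Compare the preparations with Welch's t test and give the difference with its 95% confidence interval. If the spread grows with the mean, analyze logarithms and give the ratio of geometric means.

6. Name the preparation with the higher value if the interval excludes no difference. Otherwise, report the comparison as unresolved and state how large a difference remains plausible.

Describe the outcome as prodrug-derived CO present in lung at one hour, because the preparations could rank differently at other times. You do not need a tumor-response pilot to answer this distribution question.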